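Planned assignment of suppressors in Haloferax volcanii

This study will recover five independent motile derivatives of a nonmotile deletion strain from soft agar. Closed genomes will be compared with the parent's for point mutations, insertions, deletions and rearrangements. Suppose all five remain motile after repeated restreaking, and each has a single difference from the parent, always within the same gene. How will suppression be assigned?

We will credit that gene directly from the comparison with the parent. Recurrence can mislead when escapers carry additional changes, as in Listeria monocytogenes EGD-e, where fliM mutates even in selected wild type and the probable rsbX suppressors occupy various SigB-pathway genes. Our independent, stable derivatives would have no competing change, with deletions and rearrangements already covered. Any benefit to wild type would leave the assignment intact, so selected wild-type controls are unnecessary. We will report all five alleles as suppressors and proceed to characterizing the gene.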